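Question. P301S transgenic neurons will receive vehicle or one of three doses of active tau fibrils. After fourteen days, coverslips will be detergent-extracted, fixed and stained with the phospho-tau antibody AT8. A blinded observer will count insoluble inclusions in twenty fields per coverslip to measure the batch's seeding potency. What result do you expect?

Model answer. Material is removed before measurement, and weakly held components lost at such a step can seem naturally absent. Formate hydrogenlyase, for example, loses a loose subunit during purification under hydrogen while retaining hydrogenase activity.

That misleads only when the conclusion depends on the lost material. Extraction can hide early AT8 staining and make affected neurons look healthy, although findings are mixed and anyone using neighbours as functional controls should check against unseeded cultures.

Here, however, the endpoint is insoluble aggregation, which is exactly what extraction preserves. Expect few or no inclusions with vehicle, and more with increasing dose, possibly reaching a plateau. Extract, fix and count as planned.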